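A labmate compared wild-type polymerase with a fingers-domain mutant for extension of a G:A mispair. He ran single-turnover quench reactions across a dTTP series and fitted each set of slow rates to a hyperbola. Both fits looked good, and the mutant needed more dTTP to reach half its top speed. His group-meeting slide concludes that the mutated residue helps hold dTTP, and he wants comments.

Presented now, the slide could assign a binding role to a residue that has none. Rate midpoints can sit severalfold or more above the net Kd even when release easily outruns chemistry. One proposed cause is a second nucleotide that binds weakly and promotes incorporation, and a mutation might change that effect without touching active-site affinity. The idea rests on one polymerase–mismatch pair, but good fits cannot exclude it.

He should relabel both values Km and measure affinity for each protein. That means installing a closure-sensitive fluorophore that preserves activity and fidelity, supplying excess dideoxy-ended DNA, and titrating dTTP from far below either midpoint. After correction for dilution and inner-filter losses, the curves give the net Kd values he should compare.

He should then measure binding and release kinetics, repeat the stopped-flow series with extendable primer to catch dideoxy effects, and fit these globally with matched quench data. A persistent gap would justify testing an activation branch. His conclusion stands if the mutant's independently determined net Kd is higher.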